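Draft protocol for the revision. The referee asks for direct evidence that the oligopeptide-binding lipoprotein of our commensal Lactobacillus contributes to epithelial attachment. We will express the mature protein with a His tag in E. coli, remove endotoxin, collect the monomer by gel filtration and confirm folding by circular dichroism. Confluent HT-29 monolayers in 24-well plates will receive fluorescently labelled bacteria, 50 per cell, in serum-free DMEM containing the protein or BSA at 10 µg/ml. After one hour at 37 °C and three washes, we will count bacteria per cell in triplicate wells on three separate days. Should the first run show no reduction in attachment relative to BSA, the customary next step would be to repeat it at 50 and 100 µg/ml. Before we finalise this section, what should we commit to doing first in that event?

A negative result could simply mean too little competitor, so let's see where our dose sits. Assuming a typical mass of 60 kDa, 10 µg/ml is about 170 nM. That could occupy most high-affinity sites but few weak ones, and we don't know the affinity. A higher dose is therefore reasonable, provided more protein can only reduce attachment.

Can we assume that? Protein bound to the epithelium can block sites, but protein that associates with the bacteria can give them extra adhesin. Our construct should lack its lipid anchor, yet Lactobacillus surface proteins can bind back to the cell wall without one, often through charge. Assuming a million cells and 0.5 ml per well, we supply about a million protein molecules per bacterium, so even slight adsorption could coat them. Because we add everything together, blocking and enhancement could offset each other, and going to 50 or 100 µg/ml might strengthen both. We haven't shown that this happens, but the design leaves it open. Simultaneous addition also makes a monomer compete, without a head start, against bacteria that can hold on at many points.

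The other explanations are less pressing. Gel filtration and circular dichroism argue against aggregates and gross misfolding, and removing endotoxin limits stimulation of the monolayer. Serum-free medium avoids serum competitors, while 50 bacteria per cell for an hour is an ordinary challenge. Redundant adhesins could hide a contribution, but more protein would not block unrelated adhesins either.

Changing the order of addition separates the two effects. Its cost is that a weakly bound protein may wash off, so another negative would not exclude a role.

We should commit first to preincubating the monolayers with protein or BSA at the same 10 µg/ml, rinsing briefly, and then adding untreated bacteria. Alongside, we should pretreat and wash only the bacteria, with a matching BSA control, to see whether coating raises attachment. We can be moderately confident that this will tell us more than raising the dose.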